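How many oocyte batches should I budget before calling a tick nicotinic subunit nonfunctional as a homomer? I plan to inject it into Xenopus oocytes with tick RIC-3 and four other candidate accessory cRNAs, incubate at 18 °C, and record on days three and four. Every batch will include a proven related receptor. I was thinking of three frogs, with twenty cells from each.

Best answer: Most people would worry about poor oocytes, but your proven receptor will expose a bad batch.

My concern is that every replicate tests the same blend of unproven helpers. When ingredients interfere, repetition simply reproduces the interference. An oversupply of some parts of a folding pathway may obstruct assembly, and extra messages may also crowd out translation of the one you care about.

Nematode homomeric receptors can lose their current when individually useful helpers are combined. For a tick receptor that is only a suspicion, but if your four additions behave similarly, three frogs would give three convincing false negatives.

No number of failed pools excludes their members, because helper effects needn't add up. Spend the first batch on subunit plus RIC-3, and on four groups that each receive just one further candidate, even where two are thought to form a complex. Borrow the nematode starting conditions of 12.5 ng per cRNA in 50 nL and 12 to 15 cells per group, comparing groups on the same day. Include your blend too: interference should show as a single addition outperforming it. Use the second frog to confirm the best group, or to try pairs if all were silent. With the third, add further proteins individually, retaining only those that raise the current.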